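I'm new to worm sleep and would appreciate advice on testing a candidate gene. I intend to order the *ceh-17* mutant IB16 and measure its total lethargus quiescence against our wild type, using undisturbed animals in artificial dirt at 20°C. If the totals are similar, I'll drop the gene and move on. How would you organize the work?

Allow time for outcrossing. IB16 can give normal totals because its background offsets the mutation's effect, whereas outcrossed *ceh-17(np1)* worms are less quiescent than wild type.

1. Run allele-specific PCR for *fln-2(ot611)* on both strains. IB16 carries it, but we can't yet say that it does the masking, so a clean result alone settles nothing.
2. Take an image every 2 seconds and treat movement under 1% of body size as quiescence. Count quiescent runs over 6 seconds as sleep bouts and the rest as motion bouts.
3. Ask whether sleep bouts grow with the length of the preceding motion bout, and compare that trend with wild type's. Normal worms show the increase, while the mutant has none detectable in either background. This gives you an early answer from the same movies.
4. Backcross to a wild type without *ot611*, selecting for *np1* and against *ot611*. Then film that line beside wild type and the stock.

Keep *ceh-17* on your list even if IB16's totals look ordinary, and judge it after outcrossing.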